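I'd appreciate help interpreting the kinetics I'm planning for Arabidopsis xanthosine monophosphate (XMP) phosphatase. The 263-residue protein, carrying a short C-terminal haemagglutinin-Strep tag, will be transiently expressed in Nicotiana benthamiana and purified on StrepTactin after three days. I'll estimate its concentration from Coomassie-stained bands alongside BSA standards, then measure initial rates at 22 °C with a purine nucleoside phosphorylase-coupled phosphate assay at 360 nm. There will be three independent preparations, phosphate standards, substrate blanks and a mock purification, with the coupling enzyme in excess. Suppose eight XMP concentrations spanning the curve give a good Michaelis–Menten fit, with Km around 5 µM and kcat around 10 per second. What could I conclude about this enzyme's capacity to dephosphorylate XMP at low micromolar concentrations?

I first ask whether the standards behave like the samples. Phosphate is the same molecule in both, and excess coupling enzyme, blanks and the mock purification cover the main assay errors. One micromolar phosphate gives roughly 0.01 absorbance units, so the lowest points need early slopes, but they are measurable.

BSA is a less exact match, because proteins bind Coomassie differently, and that error repeats in every preparation. I would allow roughly twofold uncertainty in kcat, with any inactive protein making it an underestimate. Km is unaffected.

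I also wonder about the tag, which the native enzyme lacks. It would have to flatter efficiency by an order of magnitude or more to change the conclusion. A short terminal tag is unlikely to do that, and interference would more probably reduce activity.

I would therefore conclude that the enzyme dephosphorylates low micromolar XMP efficiently under these conditions. The kcat/Km is about 2 × 10⁶ per molar per second, and each enzyme turns over roughly 1.7 molecules per second at 1 µM, 5 at 5 µM and 6.7 at 10 µM. That establishes its capacity, while actual flux in the plant also depends on enzyme abundance and free XMP.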